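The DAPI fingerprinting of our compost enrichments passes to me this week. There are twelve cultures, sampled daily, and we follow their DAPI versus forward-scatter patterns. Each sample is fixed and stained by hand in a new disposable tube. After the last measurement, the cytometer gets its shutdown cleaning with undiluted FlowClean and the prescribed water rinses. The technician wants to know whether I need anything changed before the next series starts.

Could the cleaner reach my cells while they are being prepared? That is the concern in automated samplers, where fixation and staining take place in a shared syringe and chambers that are washed between samples. Droplets probably survive two water rinses there, leaving the next sample to incubate with protease and detergent. Neat or 10% FlowClean can then distort the fingerprint, which is why that wash is diluted to 1% in ultrapure water.

Our cells, however, are fixed and stained in new tubes that have never held cleaner. They enter the cytometer only when preparation is finished. The FlowClean is used after the day's measurements, for ordinary instrument maintenance, and a 1% between-sample wash is no substitute for that job. Diluting it would weaken the shutdown cleaning without protecting any incubation.

I will tell the technician to carry on with undiluted FlowClean and the rinses the manufacturer specifies. Each morning I will do the normal startup and quality checks, then measure the twelve cultures and compare their patterns as usual.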